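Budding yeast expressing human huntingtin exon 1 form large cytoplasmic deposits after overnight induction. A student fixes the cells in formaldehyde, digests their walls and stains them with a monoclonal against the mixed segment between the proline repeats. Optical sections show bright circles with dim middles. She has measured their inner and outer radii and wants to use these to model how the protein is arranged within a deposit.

Co-stain with an antibody against the pure proline repeats before modeling those radii. The reason follows from how staining arises.

Ignoring blur and background, the signal from clone A at position r is roughly

S_A(r) ∝ protein(r) × antibody access(r) × epitope availability_A(r).

A dim middle could come from any factor, so one channel cannot establish a hollow or sealed deposit. A second IgG in the same deposit meets the same protein and broadly similar physical barriers. If it fills the middle, neither protein nor general access is near zero, which points to epitope availability.

Use different host species, omit retrieval because it may change that last factor, and include nonexpressing yeast. Draw profiles through deposits found in either channel, scoring each as ringed, filled or unlabeled per antibody.

If a circle is filled by the other clone, its inner radius marks a staining boundary. If all clones give circles, penetration, masking and epitope loss remain open. The evidence comes mostly from qualitative mammalian imaging, so try several clones in your yeast.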